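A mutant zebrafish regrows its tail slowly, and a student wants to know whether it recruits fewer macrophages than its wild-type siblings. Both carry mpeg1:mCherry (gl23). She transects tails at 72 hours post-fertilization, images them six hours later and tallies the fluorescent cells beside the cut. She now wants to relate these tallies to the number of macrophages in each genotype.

Begin with what makes a cell red. Macrophages express the reporter, but in gl23 so do some neutrophils. If a wound holds M labeled macrophages and N neutrophils, of which a fraction f express mCherry, then:

Red tally = M + fN.

A lower tally could mean a smaller M, N or f. One measurement cannot separate them, and better resolution adds no information about identity. The extra term matters at six hours because neutrophil recruitment is then at its peak.

Adding mpx:GFP (i114) turns neutrophils green and creates three observable classes. Red-only cells give R = M, double-positive cells give D = fN, and green-only cells give G = (1 − f)N. It follows that:

**Macrophages = R, and neutrophils = G + D.**

The original tally was R + D, so its relative excess is D/R. For this pair of lines and this wound, D is roughly 14% of labeled cells. Supposing R were 40%, the excess would be 14/40, or about a third.

To obtain these quantities, the student should proceed as follows.

1. She breeds both reporters into each genotype and selects larvae carrying the two.
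2. She collects two-channel stacks through the entire tail, establishing thresholds and bleed-through with single-transgenic siblings.
3. She fixes the counting region from the end of the caudal vascular loop to the wound edge.
4. She classifies cells in individual slices, resolving overlaps. D requires both colors throughout one outline, while a red cell with engulfed green material belongs to R.
5. She compares R per larva between genotypes and reports D/(R + G + D) for each.

The derivation gives no reason for f to be constant. Indeed, the double-positive share is only about 2% with the fluorophores swapped. Support for these approximate sizes is narrow, so she must measure D in both genotypes and should verify any important macrophage deficit with a csf1r reporter, excluding pigment cells.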